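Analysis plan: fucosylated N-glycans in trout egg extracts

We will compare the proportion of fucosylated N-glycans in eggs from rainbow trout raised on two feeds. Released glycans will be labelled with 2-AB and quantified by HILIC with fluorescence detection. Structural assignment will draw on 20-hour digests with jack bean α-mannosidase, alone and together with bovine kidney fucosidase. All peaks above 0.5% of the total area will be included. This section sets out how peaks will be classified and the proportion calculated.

Digest profiles arise when enzymes remove terminal sugars and the shortened glycans elute elsewhere. A missing peak therefore shows that something in the reaction acted on it, without identifying the sugar removed. In tsetse saliva, minor fucose-free glycans with terminal GlcNAc partly survive mannosidase but disappear in overnight digests that also contain bovine kidney fucosidase, probably because of trace β-N-acetylglucosaminidase. We will treat this as a risk to check in trout, since it would inflate our outcome.

1. Peaks that persist with mannosidase and disappear with both enzymes will be listed as candidates.
2. A separate aliquot will receive only Streptococcus pneumoniae β-N-acetylglucosaminidase, in a 10 μL reaction buffered with 50 mM sodium acetate, for 16 hours at 37°C. Candidates lost relative to an undigested control will be recorded as having terminal GlcNAc.
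3. Every candidate's composition will be established by mass spectrometry of undigested material, using residue masses of 146 Da for fucose and 203 Da for GlcNAc. Ambiguous compositions will go to MS/MS. This step governs classification, because terminal GlcNAc and fucose can occur together.
4. The labelled pool will be incubated for 20 hours with and without fucosidase alone, at the dose and in the buffer used for the combined digest. A 203 Da decrease will show glucosaminidase activity, while a 146 Da decrease in a candidate will show fucose. An unchanged candidate will direct attention to the mannosidase step or handling.
5. Should side activity appear, we will first try a recombinant fucosidase or a shorter digest. We will adopt the change only if step 4 then shows no side activity and a fucosylated standard is still cleaved.

The outcome will be the area of fucose-containing peaks divided by total glycan area in each undigested profile. Candidates with no evidence beyond loss in the combined digest will be excluded from the numerator.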